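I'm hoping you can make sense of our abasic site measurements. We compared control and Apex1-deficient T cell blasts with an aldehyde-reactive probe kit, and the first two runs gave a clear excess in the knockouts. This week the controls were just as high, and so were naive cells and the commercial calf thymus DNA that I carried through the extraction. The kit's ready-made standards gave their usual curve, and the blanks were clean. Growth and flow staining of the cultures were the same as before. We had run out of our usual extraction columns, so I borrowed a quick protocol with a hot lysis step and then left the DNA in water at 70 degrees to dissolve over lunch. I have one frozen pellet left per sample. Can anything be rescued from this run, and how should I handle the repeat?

The hot lysis and 70 degree incubation almost certainly created abasic sites by depurination, which is fast in unbuffered water. The calf thymus DNA points to extraction, since the standards skipped it. This run can't be rescued by subtraction, but your earlier results stand.

1. Keep the pellets frozen until your usual columns arrive.
2. Assay calf thymus DNA untreated, column-extracted and heated as before. Only the heated aliquot should be high.
3. Once that passes, extract all pellets together by your original method, elute in TE at room temperature, and reserve half the DNA.
4. Match DNA concentrations and label promptly, including the extracted calf thymus control.

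If columns are delayed, validate an unheated DNAzol extraction on spare cells first, dissolving overnight in TE at 4 degrees.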